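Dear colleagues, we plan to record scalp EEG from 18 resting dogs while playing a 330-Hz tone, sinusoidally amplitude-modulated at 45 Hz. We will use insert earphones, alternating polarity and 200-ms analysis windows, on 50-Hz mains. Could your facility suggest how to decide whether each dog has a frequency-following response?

A yes-or-no verdict needs a definition, and one modelled on the ideal positive loses real but irregular cases. In single-cell sequencing, insisting that every read from a chromosome show a deletion discards true deletions, because some reads misalign.

Here the tempting ideal is a 330-Hz carrier peak. Healthy humans sometimes respond detectably only at a sideband, the carrier plus or minus the modulation rate. If dogs do too, which needs checking, that definition would undercount responders.

We suggest accepting 285, 330 or 375 Hz, all clear of your mains harmonics. Subtract the two polarity averages, since adding cancels these components. Test each against neighbouring noise bins at 0.05/3, and check for leakage with the earphone tube clamped. Report a non-detection only after both sidebands have also failed.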